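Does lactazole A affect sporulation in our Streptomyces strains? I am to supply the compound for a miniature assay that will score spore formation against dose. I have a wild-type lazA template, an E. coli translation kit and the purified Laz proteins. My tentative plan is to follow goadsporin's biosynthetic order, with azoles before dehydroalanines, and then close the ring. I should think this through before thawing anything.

That plan would have us testing the wrong molecule. With azoles preinstalled, late LazC gives mostly overdehydrated Dha4-lactazole, while LazC supplied alongside the dehydratase gives underdehydrated Ser10-lactazole. I can't assume either behaves biologically like the natural product.

Those analogs stay under 1% when the entire pathway runs at once. So I'll premix all five Laz proteins with the Streptomyces glutamyl-tRNA synthetase and tRNA-Glu, add that to the precursor, and allow roughly 16 hours at 25 °C. I'll hand over only material whose mass, retention and fragmentation agree with authentic lactazole A.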